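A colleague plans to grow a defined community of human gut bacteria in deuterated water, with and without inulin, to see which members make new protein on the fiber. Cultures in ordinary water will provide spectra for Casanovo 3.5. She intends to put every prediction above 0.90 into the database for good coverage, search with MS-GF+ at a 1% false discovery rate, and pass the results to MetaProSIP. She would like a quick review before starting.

Keeping a broad database and leaving mistakes to false discovery control is the customary approach, but here it yields fewer labeled peptides. In a defined human gut community grown with deuterated or oxygen-18 water, a Casanovo cutoff of 0.99 outperforms looser ones.

Mock communities with carbon-13 E. coli show how extra entries can do harm. Variants of identical mass score above reference peptides and claim their spectra, so the label is attached to a different sequence. Whether this competition or simply a smaller database explains the gut community's gain remains open, but her best choice is the same under either explanation.

She should take the predictions from the ordinary-water cultures, retain only those above 0.99, and build the database from them. She should then run MS-GF+ at a 1% spectrum-level false discovery rate, followed by MetaProSIP, and compare treatments using labeled peptides that match known proteins. Pruning the hits afterward is no substitute, because a list of top matches omits any displaced sequences.

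I recommend going ahead once the 0.90 threshold is changed to 0.99.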